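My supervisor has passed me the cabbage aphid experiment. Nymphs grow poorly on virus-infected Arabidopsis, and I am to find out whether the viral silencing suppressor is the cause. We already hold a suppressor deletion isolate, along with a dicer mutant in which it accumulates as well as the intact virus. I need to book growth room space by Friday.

Ordinarily I would just compare growth on the dicer mutant, but that background could swap deterrence for toxicity without changing weights. I therefore need both genotypes, each with mock and both viruses, plus electrical feeding recordings and transfers to healthy plants. Against matching mocks, less phloem ingestion followed by recovered growth suggests deterrence. Undiminished ingestion without recovery suggests toxicity, and anything else stays unresolved. Then I will ask which treatment behaves like intact virus in wild type. If the deletion isolate does at restored titer, the suppressor is not needed as the trigger.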